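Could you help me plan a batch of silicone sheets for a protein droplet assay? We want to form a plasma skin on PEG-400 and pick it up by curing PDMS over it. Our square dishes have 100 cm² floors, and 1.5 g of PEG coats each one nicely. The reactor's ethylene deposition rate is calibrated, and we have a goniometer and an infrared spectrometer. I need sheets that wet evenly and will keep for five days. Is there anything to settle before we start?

Yes, settle the PEG loading first. Your 1.5 g makes a layer about 130 μm deep, which will probably yield ordinary hydrophobic silicone. Although plasma only acts on the top of the liquid, the skin buckles, and its folds seem to need the dish floor beneath them to carry the PDMS. Aim for 20–30 μm, and expect failure above roughly 50 μm.

1. Make each empty dish wettable with Ar/O2 plasma and record its weight.
2. Add about 10 g of PEG so that the entire floor is flooded.
3. Turn the dish so its opening points down at about 35°, and let it drain and degas under vacuum. Try 60 minutes first.
4. Weigh what stays behind. Calculate depth in μm as 10,000 × m/(ρA), using m in grams, ρ = 1.123 g/cm³ and A = 100 cm². Your target is 0.22–0.34 g. Any PEG clinging to the walls counts toward that mass, so the true depth will be somewhat lower.
5. Tune the draining time on one dish before committing the batch.
6. Treat with argon, deposit about 200 nm of ethylene plasma polymer, and finish with argon. Thinner coatings wet less well, and Ar/O2 skins are too patchy for your purpose.
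7. Inspect the surface, which should be closed and matte throughout. If clear areas remain, give the next dish more draining time.
8. Cast, cure, peel and rinse. Measure water angles at the centre and corners, aiming for 20° or less, and confirm PEG by its bands near 2860 and 3100–3650 cm⁻¹. Readings around 115° should send you back to step 3.

Five days of storage is fine, though you should expect a drift to 50–70° over months. The depth window rests on limited evidence, and floor contact has not been seen directly, so take your first dish through every check.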